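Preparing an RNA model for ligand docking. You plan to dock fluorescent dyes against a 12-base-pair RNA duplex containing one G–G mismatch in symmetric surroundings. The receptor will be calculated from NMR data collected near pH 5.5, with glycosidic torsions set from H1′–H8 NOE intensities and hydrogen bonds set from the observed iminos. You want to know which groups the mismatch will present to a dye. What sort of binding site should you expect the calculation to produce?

**What to expect.** The calculation may return a tidy anti–anti site with both iminos tied up, simply because your restraints demanded it. Docking could then score dyes against the wrong base edges. At pH 5.4, short duplexes with this kind of mismatch can show two upfield iminos and broad aromatic and NOESY peaks, whose weakness is easily mistaken for anti geometry.

**Probable cause.** The guanines form a Hoogsteen pair that interconverts between syn–anti and anti–syn. On this account, the motion weakens the syn NOE, and only the anti base has a bonded imino, while the other is open to solvent.

**Main check.** Before building the receptor, compare the mismatch H8 and H1′ signals with those of the stem. If they are broad, take out the anti restraints. Also delete any hydrogen bond justified only by an imino being present.

**Finding the geometry.** Acquire imino and aromatic spectra across several temperatures far below melting. Follow with a short-mixing NOESY at the temperature of the sharpest H8. Peaks that sharpen or divide and expose an H1′–H8 NOE distinctly stronger than the Watson–Crick guanine NOEs reveal a syn base that exchange had hidden.

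**If the peaks stay broad.** This leaves the question unanswered. Begin by trying N1-methylguanosine at one of the two positions to hold one arrangement, and look for its C8 to move downfield into the syn range. Use 15 mM sodium phosphate, 25 mM NaCl and 0.1 mM EDTA at pH 5.4. Record iminos at 10°C for both parent and analogue, as the methyl alone might enforce syn. Disregard the loss of the proton that the methyl replaces. Otherwise similar spectra support a state already present in the parent, while changes throughout make the analogue a doubtful template.

**What to dock against.** Use anti–anti when both guanines combine sharp peaks, weak NOEs and anti-range C8 shifts. If the checks support an exchanging Hoogsteen pair, build both orientations and dock against each.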